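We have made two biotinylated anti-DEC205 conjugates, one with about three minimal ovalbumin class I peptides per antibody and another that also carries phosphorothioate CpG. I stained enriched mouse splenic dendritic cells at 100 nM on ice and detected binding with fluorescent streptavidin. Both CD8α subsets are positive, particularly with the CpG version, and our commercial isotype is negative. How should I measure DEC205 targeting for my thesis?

Fluorescence from these conjugates can reflect binding by the antibody, the peptide or the CpG. Both cargoes can attach to cells without DEC205, even on ice, and your commercial isotype carries neither.

1. Prepare an isotype with matching cargo for each conjugate. Titrate everything, including cargo-free anti-DEC205, across 0.3–120 nM. Your present dose may saturate, so try around 30 nM.

2. Run the competition, which matters most. Give cells 100 µg/ml unbiotinylated anti-DEC205, 15 µM unbiotinylated peptide or 5 µM non-stimulatory phosphorothioate oligonucleotide, individually and in mixtures. Add conjugate 15 minutes later.

3. Use each subset's medians to compute the fraction blocked as (unblocked − blocked)/(unblocked − background). If the epitope binds, free peptide should nearly clear the isotype-peptide signal while only trimming the targeted signal. Loss with oligonucleotide indicates CpG binding. Effect sizes are poorly established, so repeat your measurements.

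4. If the peptide contributes, lengthen it or, better, fuse full-length ovalbumin genetically. Verify complete receptor blockade and a near-background isotype, then check again after coupling CpG.

Any claim about improved priming will need a separate comparison in vivo.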